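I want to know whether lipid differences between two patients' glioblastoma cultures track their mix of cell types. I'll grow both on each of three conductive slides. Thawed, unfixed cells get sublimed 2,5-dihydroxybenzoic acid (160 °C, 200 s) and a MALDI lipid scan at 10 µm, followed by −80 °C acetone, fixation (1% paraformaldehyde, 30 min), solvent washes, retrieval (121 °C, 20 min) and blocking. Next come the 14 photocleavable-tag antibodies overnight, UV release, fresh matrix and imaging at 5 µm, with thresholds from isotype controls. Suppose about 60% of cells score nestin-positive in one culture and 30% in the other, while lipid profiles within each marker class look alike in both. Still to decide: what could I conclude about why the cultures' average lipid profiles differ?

Let's write each culture's average as a weighted sum. If P is the lipid profile of nestin-positive cells and N that of negative cells, we have 0.6P + 0.4N in one culture and 0.3P + 0.7N in the other. The predicted difference is 0.3 times the gap between P and N. A lipid twice as abundant in positive cells would give averages of 1.6 and 1.3.

Could the first scan damage enough protein to mislead us? The 160 °C applies to the matrix source, the laser energy is absorbed mainly by matrix, and nestin is an abundant filament protein running through cells a few micrometres thick. Some signal loss is plausible, and isotype thresholds would not reveal it, but both cultures share each slide and its treatment. Suppose we missed 30% of positive cells. The true fractions would be about 86% and 43%, and our negative classes would contain roughly 64% and 18% misclassified cells. Their lipid profiles should then differ between cultures, contrary to what we see. Nor could staining loss create a difference in lipid averages recorded beforehand. Modest loss could shift our percentages without changing the explanation.

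Next we compare sizes. A spread cell roughly 20 to 40 µm across covers about 3 to 12 lipid pixels and four times as many antibody pixels. That is enough to match separated cells between images. Mixing at shared edges would mainly blur the class contrast, and should be minor unless the cultures are crowded.

So we could reasonably conclude that the average lipid difference is largely accounted for by the mix of marker-defined cell types, with little evidence of a patient-specific shift within types. We should show that P and N differ, and that reweighting both cultures to the same mix removes most of the gap. That conclusion covers the detected lipids in these two cultures, and does not imply that nestin itself causes the lipid pattern.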